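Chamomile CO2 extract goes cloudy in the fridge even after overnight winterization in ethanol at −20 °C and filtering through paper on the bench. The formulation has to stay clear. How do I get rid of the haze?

Most likely the wax is redissolving as the mixture warms during bench filtration, then coming out again in the fridge. Repeat the winterization with about 10 mL of ethanol per gram of extract, dissolve with gentle warming, and hold at −20 °C for 24 to 48 hours in a spark-free freezer. Chill the funnel, flask and rinse ethanol too. Vacuum filter small portions quickly through fine paper, then through a cold 0.45 µm PTFE membrane, since paper passes fine crystals.

Return some filtrate to the freezer overnight. If it clouds, wax remains, so repeat the treatment, at −40 °C or below if available. Centrifuging cold helps if the filters clog.

If that filtrate stays clear but the formulation clouds, the likelier cause is essential oil or resin separating from your base, particularly one containing water. Raise the ethanol content, reduce the extract loading, or premix the extract with polysorbate 20 or 80, starting at five parts to one, if the product allows it. In an oil base, suspect traces of water, and use absolute ethanol and strip it thoroughly under vacuum. Chill a blank base alongside, because some carrier oils cloud by themselves.

Before committing the batch, hold a sample at its final concentration at 4 °C for a week and check it with a torch from the side.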